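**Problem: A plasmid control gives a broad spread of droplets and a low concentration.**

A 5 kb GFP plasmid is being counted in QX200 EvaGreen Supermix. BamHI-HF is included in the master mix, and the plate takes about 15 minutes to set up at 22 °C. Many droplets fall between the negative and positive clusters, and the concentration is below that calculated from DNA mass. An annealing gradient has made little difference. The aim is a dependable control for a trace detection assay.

Suspect first that the plasmid is still supercoiled. BamHI-HF may hardly cut in this supermix at room temperature, even though it is recommended for direct addition. Supercoiled templates can amplify poorly, and adjusting the threshold or annealing temperature will not linearize them. The evidence is confined to one laboratory and formulation, so confirm the cause as follows.

1. Check on the map that the enzyme cuts once and leaves every amplicon whole.
2. Set up two 22 µL tests, each containing 1× supermix, 5.5 U of BamHI-HF and about 140 ng of plasmid. This large input is for viewing on a gel.
3. Keep one at room temperature and the other at 37 °C for 15 minutes. Also prepare uncut plasmid and a conventional digest in the enzyme's own buffer.
4. Separate all four on agarose. Successful cutting replaces the faster supercoiled band with a 5 kb linear band. Success in the conventional digest alone says nothing about activity in supermix.
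5. Choose a condition that matches the conventional digest, most likely 15 minutes at 37 °C before making droplets. Otherwise, digest separately and dilute into the mix, or test another enzyme. ScaI-HF can cut at room temperature, though some circles may survive.
6. Make sure that warming does not increase positives in blanks, and compare your count with predigested plasmid.

If the plasmid is linear but recovery remains poor, check the age of the dilution. Weeks of freezing in ordinary tubes can cost most of the measurable copies, possibly through adsorption. Use dilutions within four days, or measure the stock by fluorometry and dilute again.

For trace work, recheck each supermix lot with about 60 blanks containing background DNA. Sort the n results in ascending order and take rank 0.95n + 0.5 as the limit of blank. Add 1.65 times the pooled standard deviation of low-concentration replicates to estimate the detection limit.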